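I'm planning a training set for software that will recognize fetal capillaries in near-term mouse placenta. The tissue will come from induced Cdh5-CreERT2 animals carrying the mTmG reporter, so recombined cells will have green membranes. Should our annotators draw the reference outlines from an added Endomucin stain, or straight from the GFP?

Have them draw from Endomucin. With Ai14, an E10.5 pulse of this driver labels trophoblast around maternal blood spaces at E12.5. Your reporter and stage may behave differently, but the same pattern would teach your software to call maternal spaces capillaries. Image GFP with Endomucin and MCT1 in induced Cre-positive and Cre-negative placentas. Cre-dependent green in MCT1-positive cells lacking Endomucin reveals labeled trophoblast. Accept GFP outlines only for samples in which endothelium is well labeled and MCT1-positive cells are dark, and annotate everything else by Endomucin.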